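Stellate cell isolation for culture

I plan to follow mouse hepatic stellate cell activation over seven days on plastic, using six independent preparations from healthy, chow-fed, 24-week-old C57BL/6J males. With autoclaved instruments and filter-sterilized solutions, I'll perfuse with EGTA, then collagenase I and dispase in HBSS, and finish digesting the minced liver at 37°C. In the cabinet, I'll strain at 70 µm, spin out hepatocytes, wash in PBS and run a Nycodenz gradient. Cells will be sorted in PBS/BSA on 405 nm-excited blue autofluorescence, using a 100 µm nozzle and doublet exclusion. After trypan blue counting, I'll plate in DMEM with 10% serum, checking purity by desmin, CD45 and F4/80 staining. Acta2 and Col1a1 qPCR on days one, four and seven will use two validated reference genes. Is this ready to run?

The first question is whether the sort captures the intended cells. Quiescent stellate cells store retinyl esters, which fluoresce blue under violet light. Excitation at 405 nm is less efficient than ultraviolet, but healthy 24-week-old mice should have ample stores. The gradient and gate both favour retinoid-rich cells, which would matter when comparing healthy with fibrotic livers. Here, every time point descends from the same sorted population, so retinoid loss during activation cannot affect selection.

Contamination could distort the time course if another cell type expanded or died off during the week. Without pronase, more hepatocytes survive digestion, but the preliminary spin and Nycodenz gradient should remove them. Doublet exclusion limits macrophages and endothelial cells attached to stellate cells, while CD45 and F4/80 staining would expose leukocyte carryover. Portal fibroblasts could mimic activation by overgrowing the culture, and they can express desmin. However, they lack the retinoid droplets needed to float and fluoresce, so few should pass both selections.

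Cells on days one and seven also differ in size, proliferation and RNA content, which could shift a housekeeping transcript and distort fold changes. Two reference genes validated for this transition address that concern. Day-one cells have already experienced digestion, sorting and attachment, so they represent early culture rather than untouched quiescence. That is a suitable baseline for following activation on plastic, and the expected rises in Acta2 and Col1a1 should be large compared with lingering isolation effects.

The handling steps are compatible as well. EGTA precedes the enzymes and is displaced by the digestion buffer, ordinarily made with calcium, so collagenase inhibition is unlikely. The 100 µm nozzle limits shear, BSA reduces sticking, and the aseptic measures are reasonable for a week of culture. Yields may be modest, but qPCR needs little material.

None of these risks appears large enough to justify altering the protocol. It is very likely to give an interpretable activation time course, and the work should go ahead as planned.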